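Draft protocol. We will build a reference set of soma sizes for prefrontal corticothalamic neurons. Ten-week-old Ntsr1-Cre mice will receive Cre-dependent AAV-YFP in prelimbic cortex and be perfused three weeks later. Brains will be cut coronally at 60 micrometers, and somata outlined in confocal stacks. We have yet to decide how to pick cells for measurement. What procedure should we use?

Comments. The draft borrows a marker whose meaning was established in another area. Markers can switch populations between areas, so simply measuring whatever glows could file one cell type's dimensions under another's name.

Ntsr1-Cre marks corticothalamic cells in motor cortex, but the limited prefrontal findings are mixed. GN220 can give only sparse, accumbens-projecting layer 5a cells, whereas a line listed as GN209 gives mostly layer 6 corticothalamic cells. The founder's role is untested, so check your own animals:

1. Confirm and record the line.
2. Immunostain YFP, and counterstain for calbindin (layer 2/3), Ctip2 (5b and 6) and FoxP2 (6).
3. Count labeled cells by layer, and image both accumbens and mediodorsal thalamus.
4. Measure randomly chosen layer 6 cells from brains with thalamic axons. If labeling is confined to 5a, select cells by retrograde tracing from thalamus instead.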